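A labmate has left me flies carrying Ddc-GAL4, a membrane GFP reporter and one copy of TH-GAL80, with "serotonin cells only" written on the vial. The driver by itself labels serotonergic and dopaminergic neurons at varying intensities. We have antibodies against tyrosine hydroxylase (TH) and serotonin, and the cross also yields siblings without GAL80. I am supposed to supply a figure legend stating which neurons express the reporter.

The vial's label is only a prediction. Containing TH does not guarantee that a neuron makes enough GAL80 to neutralise its GAL4, just as containing CRY does not stop PDF-positive s-LNvs expressing DvPdf-GAL4 with one Cry-GAL80 copy. Each pairing needs checking, and my brightest dopaminergic cells are the likeliest to persist. I will stain both sibling classes for TH and serotonin, image them identically, and look for GFP in TH-positive somata and processes. Any survivors go into the legend. If we need them gone, I will try two GAL80 copies and stain again.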